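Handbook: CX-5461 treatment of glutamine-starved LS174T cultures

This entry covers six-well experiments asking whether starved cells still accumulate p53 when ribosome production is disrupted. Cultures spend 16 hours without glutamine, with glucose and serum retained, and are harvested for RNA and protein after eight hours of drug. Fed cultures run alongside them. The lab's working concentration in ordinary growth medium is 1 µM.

1. Give both sets vehicle, 1, 5 and 10 µM. Starved cells can keep their pre-rRNA at 1 µM, so p53 stays down even though uL5/uL18 production continues.
2. If only one starved dose fits, begin at 10 µM, which can bring back both responses.
3. Blot p53 and quantify pre-rRNA by 5′ external transcribed spacer RT-qPCR, because a blot alone cannot expose underdosing.
4. Normalise within each medium, since baselines may differ, and adopt the smallest dose shifting both readouts.
5. Look for downstream defects only once pre-rRNA has fallen, because otherwise the trigger may be missing.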